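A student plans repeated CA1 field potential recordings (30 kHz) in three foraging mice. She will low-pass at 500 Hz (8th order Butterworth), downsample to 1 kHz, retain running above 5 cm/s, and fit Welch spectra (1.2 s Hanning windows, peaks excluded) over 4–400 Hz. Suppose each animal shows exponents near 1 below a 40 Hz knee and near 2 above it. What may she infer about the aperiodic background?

The obvious reading is that the CA1 background during running has two scaling regimes, with power falling roughly as 1/f below 40 Hz and as 1/f² above it.

Since the fit extends close to the 500 Hz cutoff, which is also the new Nyquist frequency, could roll-off or aliasing have created that shape? Steepening an exponent from 1 to 2 between 40 and 400 Hz would require an extra tenfold loss of power at 400 Hz. An 8th order Butterworth filter passes a power fraction of 1/[1 + (f/500)^16], which is about 97% at 400 Hz and more than 99.9% at 300 Hz. Even filtering forwards and backwards loses only about 5% at the top of the range.

Aliasing is similarly small. The component that folds onto 400 Hz comes from 600 Hz, where the filter passes about 5% of the power. On a falling spectrum like this one, it adds roughly 2% at 400 Hz and much less below. These effects could shift the upper exponent by a couple of hundredths at most, and both are negligible around the knee.

The straightforward reading holds. She may infer that, in these three mice during running, the aperiodic background over 4–400 Hz departs from a single power law, steepening from an exponent near 1 to one near 2 at about 40 Hz. That knee corresponds to a characteristic timescale, 1/(2πf), of roughly 4 ms.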